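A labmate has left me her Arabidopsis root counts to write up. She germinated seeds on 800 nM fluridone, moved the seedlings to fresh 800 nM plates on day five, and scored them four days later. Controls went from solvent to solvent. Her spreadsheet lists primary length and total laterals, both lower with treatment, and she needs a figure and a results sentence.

Rejecting her totals just because I saw a transfer would discard a sound result. Totals mislead when an untreated root first meets fluridone, because the existing portion gains laterals while later growth forms fewer. Her seedlings had the same dose from germination onward, so changing plates started no new exposure. I can use the spreadsheet as it stands. I will plot whole-root counts alongside lengths, run the usual comparison with controls, and write that continuously treated seedlings had shorter roots with fewer laterals.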